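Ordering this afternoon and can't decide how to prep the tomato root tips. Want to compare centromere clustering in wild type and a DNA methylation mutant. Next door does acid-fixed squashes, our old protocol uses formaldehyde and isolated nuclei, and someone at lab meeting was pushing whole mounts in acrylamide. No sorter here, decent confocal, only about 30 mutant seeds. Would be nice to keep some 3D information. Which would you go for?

Go with your old formaldehyde and isolated nuclei protocol, but set the nuclei in a thin acrylamide pad instead of drying them down. That preserves 3D shape, gives good probe access and needs no sorter.

1. Fix 5 to 10 tips, each 1 to 2 mm long, for 20 to 30 minutes on ice, with brief vacuum. Pilot 0.1%, 0.3% and 1% formaldehyde in both genotypes, because fixation that suits wild type can hide even an abundant repeat in a mutant, perhaps by limiting probe access. Tomato and your probe may tolerate more, so pick one concentration giving intact DAPI outlines and signal in a similarly high fraction of nuclei in both.
2. Rinse, chop in about 300 µL of your isolation buffer and filter through 30 to 40 µm mesh. Concentrate at 500 g for five minutes if needed.
3. Embed in 5% acrylamide on a coverslip and permeabilise in 0.5% Triton.
4. Equilibrate with probe in 50% formamide, 2× SSC and 10% dextran sulphate, denature at about 80 °C for five minutes and hybridise overnight at 37 °C.
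5. Wash, stain with DAPI, mount with spacers and collect 200 nm z steps.

Whole mounts are better if you need cell identity, but penetration takes more optimisation than I'd risk with 30 seeds. Squashes flatten the clustering you want to measure, though one from next door would be ideal for checking your probe on wild-type chromosomes, or on mutant ones if their nuclei are blank.

Today, order methanol-free formaldehyde, acrylamide/bis, APS, TEMED, mesh, formamide, dextran sulphate, non-hardening mountant and a directly labelled probe against the tomato centromeric repeat TGRIV. DAPI alone could mislead you, because methylation loss can loosen heterochromatin without moving centromeres.

Practise the handling on wild type, use six mutant seeds for the pilot, then sow three batches of about eight alongside controls. Keep the seedlings growing after cutting, as their lateral roots will supply more tips, including for the pilot, and pot a few for seed. Score about 50 nuclei per genotype per batch for detection rate, focus number and spacing. Match them by integrated DAPI intensity, since replication and endoreduplication affect the counts. Consistently fewer than 24 foci suggests clustering, provided your squash shows that the probe detects every centromere and fixation isn't hiding faint ones.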